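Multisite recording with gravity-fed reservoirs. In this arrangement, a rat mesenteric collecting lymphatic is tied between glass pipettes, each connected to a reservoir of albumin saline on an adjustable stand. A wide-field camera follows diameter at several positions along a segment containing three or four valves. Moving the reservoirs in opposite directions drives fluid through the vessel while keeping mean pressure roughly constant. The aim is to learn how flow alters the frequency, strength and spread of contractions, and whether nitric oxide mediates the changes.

The length that permits multisite recording also tends to remove the response of interest. With ordinary albumin saline, healthy segments of this size rarely show inhibition at gradients up to 4 cmH₂O. Flow equals ΔP/(pipette resistance + vessel resistance), and wall shear equals 32μQ/(πD³), for flow Q, viscosity μ and internal diameter D. A longer vessel thus receives less shear, probably too little to release much nitric oxide (NO).

1. Assign vessels by purpose. For mapping, fill the tubing, pipettes and lumen with saline containing 0.5% albumin and 1 mM L-arginine. With this precursor, most long vessels contract less often and less strongly during flow. Where length is unnecessary, use unsupplemented two-valve segments, in which frequency typically falls by about half.
2. Cannulate with resistance-matched pipettes whose tips are about 100 µm in outer diameter.
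3. Equilibrate at 37°C and 3 cmH₂O for 45–60 minutes. Superfuse with albumin-free saline while recording.
4. Set the reservoirs to give 3/3, 4/2 and 5/1 cmH₂O, holding each for two minutes.
5. Restore 3/3 for up to ten minutes. Accept only vessels regaining at least 75% of baseline amplitude.
6. Block NO synthesis in separate vessels given no arginine, which would compete with the inhibitor. To test native dependence, run two-valve segments before and after 20–30 minutes in 100 µM L-NAME. Raising this to 1 mM progressively weakens contractions by itself.
7. If flow has no effect, apply 1–10 µM acetylcholine, which should cut frequency by roughly 30% in the absence of L-NAME. Then try flow in a short segment. Success with both points to inadequate shear rather than injury.

Label supplemented responses as enhanced. The evidence is narrow and shear was inferred, so check whether wider pipettes or larger gradients make arginine unnecessary on your apparatus. Do not assume the same behaviour in thoracic duct or mouse vessels.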